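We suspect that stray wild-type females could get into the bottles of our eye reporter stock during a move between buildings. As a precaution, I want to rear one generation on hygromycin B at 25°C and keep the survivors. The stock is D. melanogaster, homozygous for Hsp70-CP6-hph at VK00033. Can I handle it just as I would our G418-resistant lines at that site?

No, add heat shocks, or you may lose the stock's own offspring. Uninduced Hsp70 at VK00033 protects against G418, puromycin and blasticidin, but hph homozygotes need developmental heat.

Beginning 24 hours after setup on drug food, give three-quarters-submerged vials 30 minutes at 37°C every two days for a week, otherwise keeping them at 25°C. Remove the parents and wait two weeks.

First titrate in heated vials across at least 35 to 65 µg/mL, then select at the lowest dose that kills all wild-type flies and spares your carriers.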